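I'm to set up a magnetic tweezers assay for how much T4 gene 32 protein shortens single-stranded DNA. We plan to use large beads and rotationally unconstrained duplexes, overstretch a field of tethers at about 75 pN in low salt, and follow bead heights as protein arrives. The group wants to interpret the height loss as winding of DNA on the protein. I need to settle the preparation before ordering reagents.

A duplex melted by force can still carry its complementary strand, whichever instrument does the pulling. That matters for APOBEC3G in optical tweezers: at 80 pN in 50 mM NaCl, melted duplex shortens around ten times as much as an isolated strand. Sharing of tension between protein-coupled strands is a likely cause, though unproven.

The excess isn't established for gene 32 protein or at my force. Still, a drop in bead height wouldn't tell me how much depended on the second strand, so a true single strand is the place to start.

I need one continuous strand anchored at both ends, with a free 3′ end on its partner. I'll set the magnets for 50 pN and strip the partner using the exonuclease activity of T7 DNA polymerase. Since force varies among beads, I'll check that each tether's force-extension curve is that of single-stranded DNA. Then I'll restore the assay buffer, return to 75 pN and measure the height change with near-saturating protein.

I'm ordering the polymerase, and only stripped tethers will count toward the winding estimate.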